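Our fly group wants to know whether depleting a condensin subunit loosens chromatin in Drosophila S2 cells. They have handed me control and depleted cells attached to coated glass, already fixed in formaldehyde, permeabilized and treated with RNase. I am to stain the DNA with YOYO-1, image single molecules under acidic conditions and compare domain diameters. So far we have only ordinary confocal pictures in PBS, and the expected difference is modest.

I should let both samples turn acidic slowly, in their sealed mounts. After 45–60 minutes with roughly 12 nM YOYO-1 and a wash, each gets PBS freshly supplemented with glucose oxidase at 0.5 mg/ml, catalase at 40 µg/ml and 10% glucose. Yesterday's mixture will not do, as it has already soured. I will monitor a duplicate mount for three to five hours, aiming for about pH 3.7. When roughly 20% of the fluorescence remains, I will collect flashes using 1–2 kW/cm² near 490 nm.

Swapping directly into acid would save the afternoon, but fixed human nuclei can lose some two fifths of their volume in ten minutes that way, even with almost no salt present. The localizations are poorer too. Nor can I count on shrinkage canceling between groups, since altered chromatin might respond differently.

That number is thinly supported and may not hold for flies. I will measure the same nuclei in 3D before and after acidification in both groups, bearing in mind that stable volumes cannot guarantee intact nanoscale domains.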